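The point of the one-pot deprotection I've been reading about is to free a phosphonic acid and an amine together. But the ethyl groups leave as ethyl bromide, which can react with the freshly exposed amine, even at room temperature. I take from this that a step named for one transformation may be performing others.

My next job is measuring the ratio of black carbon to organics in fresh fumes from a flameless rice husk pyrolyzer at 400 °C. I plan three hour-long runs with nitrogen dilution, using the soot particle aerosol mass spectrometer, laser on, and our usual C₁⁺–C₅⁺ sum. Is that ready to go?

I too am exposing reactive material to conditions that could remake it before I identify it. My deprotection is laser vaporization, my exposed amine is tar, and my impurity would be char. Charring probably explains why smoldering litter gives excess clusters, led by C₅⁺. If these fumes behave similarly, I'd report soot that the pyrolyzer never emitted.

I can't trap the culprit as a chemist might, so I'll exclude its signal. I'll count and calibrate on C₁⁺–C₄⁺ only, dividing by laser-on organics. Since pyrolysis fumes are an extrapolation, I'll also fit through C₂₅⁺, see whether C₅⁺ and above approach 90% of the total, and test both restricted and full sums against thermal-optical filters on the first run.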